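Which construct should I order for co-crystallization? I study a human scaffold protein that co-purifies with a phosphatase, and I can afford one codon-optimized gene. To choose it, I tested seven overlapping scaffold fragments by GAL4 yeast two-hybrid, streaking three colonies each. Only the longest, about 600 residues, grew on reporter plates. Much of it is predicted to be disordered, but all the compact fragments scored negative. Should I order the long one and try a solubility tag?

Hold the order, because you haven't yet excluded the compact fragments. A binding fragment may light up only 5–20% of its co-transformants. Even at 20%, three colonies miss it about half the time, since 0.8^3 = 0.51.

Such low rates are not well surveyed, so first count responders for your long fragment. Then retest each compact candidate with 100 unpooled colonies, alongside 100 from each of its two empty-vector controls. Dab every colony onto plasmid-selection medium and onto X-α-Gal medium lacking leucine, tryptophan, adenine and histidine. Score everything at once, between days three and five, as blue growth per viable colony.

Apply Fisher's exact test. For scale, 6/100 against 0/100 gives a two-sided P near 0.03. Enlarge borderline samples, and require the excess to reappear after retransforming. An entirely blank set only puts the fraction below about 3% with 95% confidence.

Order a compact fragment that passes and also binds in a pull-down, if one does. Don't simply choose the highest percentage, because it does not measure affinity.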